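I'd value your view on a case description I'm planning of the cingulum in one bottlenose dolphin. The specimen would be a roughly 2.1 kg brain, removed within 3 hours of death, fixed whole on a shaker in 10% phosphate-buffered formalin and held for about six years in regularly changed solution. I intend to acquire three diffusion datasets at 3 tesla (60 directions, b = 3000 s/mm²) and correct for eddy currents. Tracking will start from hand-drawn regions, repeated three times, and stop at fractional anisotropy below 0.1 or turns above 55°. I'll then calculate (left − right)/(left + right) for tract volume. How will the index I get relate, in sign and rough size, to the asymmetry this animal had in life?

Let's follow an axon in the cingulum. Circulation stops, and within minutes it loses its ion gradients and swells. It waits up to three hours for removal, then hours to days more as formalin creeps inward. Some membrane damage occurs, but its myelin and orientation largely survive, and once crosslinked it stays in place. Its partner across the midline lies at a similar depth and has nearly the same history. To create a false asymmetry we would need substantially different fixation or compression on the two sides, which is unlikely with prompt removal and agitation unless the brain is visibly distorted.

Over six years, our axon shrinks somewhat, the water around it diffuses more slowly, and its MR signal decays faster. Buffering and fresh solution limit acid damage, and anisotropy survives much better than diffusivity. With a rough diffusivity of 0.0002 to 0.0003 mm²/s, your b value gives about 45 to 60% attenuation, which is useful directional contrast. Shared shrinkage cancels in the index: volumes of 120 and 80 give 0.20, and so do 96 and 64.

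Finally, we see our axon only through a tracking algorithm. If anisotropy hovers near 0.1, a small side difference could cut one tract short and exaggerate the index. The coherent core should clear that threshold, so we expect this mainly at the edges and ends. Your repeats will show scan and drawing variability, though not a consistent tracking bias, so we should also check that the sign survives modest threshold changes.

We therefore expect the index to keep the sign and rough size of the living animal's asymmetry, with positive meaning leftward, even though both absolute volumes change. A stable value around 0.2 would be credible, whereas a few hundredths would be too small to assign a side.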